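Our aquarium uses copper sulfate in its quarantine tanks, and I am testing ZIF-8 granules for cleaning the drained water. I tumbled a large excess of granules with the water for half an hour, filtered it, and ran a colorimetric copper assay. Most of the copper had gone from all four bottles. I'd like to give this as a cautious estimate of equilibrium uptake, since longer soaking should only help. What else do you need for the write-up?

Each reading reflects the copper captured so far, minus whatever has returned to the water. Capture can be quick while the solid changes more slowly, so all four bottles could show the same temporary high, even with excess granules. Your estimate may therefore be optimistic.

In fairly concentrated copper chloride, ZIF-8 can settle some 20–25% short of its 30-minute uptake. Experience varies from lab to lab, and your water is quite different, so measure the effect directly.

Run replicate bottles for 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, plus 6 and 24 hours, filtering without delay. Plot the copper and look for an upturn beyond the bottle-to-bottle scatter. Once several late points in a row agree, subtract that concentration from the starting one, multiply by water volume, and divide by initial granule mass. Report this as equilibrium uptake. If there was a peak, give it separately and skip pseudo-second-order fitting.

Also have the granules checked by diffraction before and after, and weighed and digested for copper and zinc balances. Assign the result to the new phase if one appears.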